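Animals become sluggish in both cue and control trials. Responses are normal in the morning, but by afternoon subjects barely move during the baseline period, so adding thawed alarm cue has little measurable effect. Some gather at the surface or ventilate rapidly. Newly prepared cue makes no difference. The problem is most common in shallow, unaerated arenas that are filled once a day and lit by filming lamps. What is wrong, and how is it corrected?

The water is most likely warming under the lamps and running short of oxygen. Warm water holds less oxygen while raising the animals' demand, which explains the surfacing, rapid ventilation and inactivity. Because baselines and controls are affected, the cue is not at fault. Ammonia and leftover alarm cue may also accumulate when water is reused.

To confirm this, measure temperature and dissolved oxygen in the arena and holding tanks, morning and afternoon. A rise of more than about 2°C, or oxygen below roughly 70% saturation, supports the diagnosis. Then run an afternoon trial in fresh, aerated water at holding temperature. A normal baseline shows that the arena water was responsible.

Correct it as follows:

1. Move distressed animals to aerated water at holding temperature, and pause testing until conditions are fixed.
2. Drain, rinse and refill between subjects from an aerated, temperature-matched reservoir. This also removes waste and residual cue.
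3. Replace hot lamps with LEDs, or move them back and switch them off between trials. Keep lighting constant from acclimation through recording.
4. Check each trial's start and end readings, aiming for oxygen above 80% saturation and temperature within 1°C of the holding tanks.
5. If readings still drift, deepen the water or stand the arena in a water bath. Gentle aeration behind a baffle also helps without spoiling the video.

If temperature and oxygen were normal but fresh water restores activity, suspect carryover or waste, and test the used water for ammonia. If fresh water does not help, check the containers where subjects wait, since these can also become warm and oxygen poor. If those are fine and only the inactivity persists, a daily activity rhythm is likely, so test in the morning with treatment order randomized.

Set a minimum baseline activity for inclusion and apply it equally to both treatments. Repeat the affected afternoon trials, because an animal that is already still cannot show a reduction in movement.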